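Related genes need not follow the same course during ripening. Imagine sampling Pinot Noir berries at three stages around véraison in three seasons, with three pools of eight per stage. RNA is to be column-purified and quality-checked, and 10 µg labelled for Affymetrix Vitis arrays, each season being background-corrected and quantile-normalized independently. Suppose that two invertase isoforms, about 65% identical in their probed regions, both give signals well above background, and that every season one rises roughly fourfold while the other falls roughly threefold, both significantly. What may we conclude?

Let's imagine that the opposite trends turned out to be wrong despite good RNA and clean arrays, and work backwards to what could have fooled us.

The first candidate is probe specificity, which RNA checks cannot see. Related transcripts can bind each other's probes. But these arrays use 25-base probes, and 65% identity means roughly nine mismatches per probe, far too many for stable binding under normal washing. An occasional probe might fall in a conserved stretch, but the summary across the probe set limits its influence. More decisively, cross-talk between these two transcripts would pull their profiles together. It would tend to shrink a real divergence, and would not make one rise while the other falls.

The second candidate is normalization. We load equal amounts of RNA and force the arrays to share an intensity distribution, so a change in total RNA per berry is invisible. Ripening could produce some such shift. However, a common scaling factor acts on both genes and cancels from their ratio, which changes about twelvefold. Even reversing one gene's direction on a per-berry basis would take a global shift of more than three- or fourfold, which is unlikely over this short window. Both signals are well above background, and the pattern recurs in separately normalized seasons, so background correction or a single odd batch is also a poor explanation.

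We can conclude that the two isoforms are differentially regulated at the transcript level around véraison, with one rising about fourfold and the other falling about threefold relative to the berry's RNA pool, reproducibly across seasons. That is consistent with different roles in ripening. Showing corresponding changes in enzyme activity or sugar accumulation would require protein or activity measurements.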